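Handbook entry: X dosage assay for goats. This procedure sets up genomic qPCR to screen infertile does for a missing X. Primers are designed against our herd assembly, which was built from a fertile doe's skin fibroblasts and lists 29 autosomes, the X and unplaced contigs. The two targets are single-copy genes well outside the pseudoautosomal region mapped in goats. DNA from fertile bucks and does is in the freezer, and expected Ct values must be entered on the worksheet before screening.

1. Check which animal supplied the reference, because that decides whether Y sequence could be hiding under an X label. Assemblies from males can carry Y blocks within the X or autosomes, and their targets need local female-to-male depth checks. Ours came from a fertile doe, so misplaced Y is not expected. Use the X coordinates as given.

2. Design primers for both targets and a two-copy autosomal reference, and search them against the assembly, since a second binding site would distort the count.

3. Run a dilution series and melt curve for each pair. Reading one cycle as a twofold difference requires a single product and nearly ideal efficiency.

4. Calculate ΔCt = target Ct − reference Ct to correct for DNA input. Enter the usual expectation that fertile does run one cycle earlier than bucks, and include both as plate controls.

5. Calculate X copies = 2 × 2^(−ΔΔCt), where ΔΔCt is the sample's ΔCt minus that of fertile does. Refer animals near one copy at both targets for karyotyping, because two loci cannot establish loss of a whole chromosome.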